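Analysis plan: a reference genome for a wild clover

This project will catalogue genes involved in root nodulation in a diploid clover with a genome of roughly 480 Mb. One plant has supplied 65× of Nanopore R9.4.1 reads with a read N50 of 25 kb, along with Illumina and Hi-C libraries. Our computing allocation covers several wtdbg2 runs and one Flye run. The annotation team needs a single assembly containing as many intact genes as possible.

Noisy long reads can assemble into different gene sets, with different breaks, depending on whether overlaps are seeded with ordinary or homopolymer-compressed k-mers. Keeping only the top scorer could therefore lose both genes and joins.

We will run wtdbg2 with `-x ont -p 0 -k 17` and with `-x ont -p 19 -k 0`. After identical BUSCO analyses, we will list the identifiers complete only in the weaker draft, since totals conceal them. We will also align the drafts to find contigs spanning each other's breaks.

If the weaker draft adds genes or joins, we will combine the pair in quickmerge, with the more complete draft as query, `-ml 10000`, and `-l` near the other's N50. Otherwise we will skip merging.

Support for this approach is limited and comes from insect data, so we will judge the result against both inputs and Flye at equal polishing. Acceptance requires better completeness and contiguity, a plausible size and little added duplication. Polishing, haplotig purging, short-read k-mer checks and Hi-C scaffolding with misjoin correction will follow.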